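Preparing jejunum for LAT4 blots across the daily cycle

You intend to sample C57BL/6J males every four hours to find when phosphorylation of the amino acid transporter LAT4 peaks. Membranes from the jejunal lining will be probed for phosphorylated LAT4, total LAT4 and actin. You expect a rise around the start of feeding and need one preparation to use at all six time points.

The usual approach is to scrape off the mucosa, but bench experience shows that LAT4 in scrapings can be too degraded for any blot-based phosphorylation measurement. Washed villi released with cold EDTA give quantifiable blots that can reveal daily changes. The preparations differ in several ways, so the scraping itself may not be responsible.

From step 2 onward, stay at 0–4°C and use PBS without calcium or magnesium. Include protease and phosphatase inhibitors during both collection and lysis.

1. Slit the jejunum lengthwise at room temperature. Ease away contents and mucus without detaching the mucosa.
2. Cut it into 1–2 cm lengths and give these three washes in 20 mL PBS, each with 10 seconds of vigorous shaking.
3. Rotate slowly in PBS containing 2 mM EDTA for 30 minutes, and pour off the liquid.
4. Add 20 mL PBS, invert gently five times and save the supernatant. Repeat with 15 vigorous inversions, and retain the fractions that contain villi.
5. Spin at 1,500 rpm for five minutes, resuspend in PBS and spin at 1,000 rpm for three minutes.
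6. Give the pellet two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Remove debris at 2,000 × g for 15 minutes. Centrifuge the supernatant for one hour at roughly 100,000 × g.
8. Take up the membranes in 30 µL of the same buffer, snap-freeze and keep at −80°C.
9. Leave 15 µg protein in reducing Laemmli buffer at room temperature for 20 minutes, then load it.

Calculate (phosphorylated LAT4/actin)/(total LAT4/actin), with knockout tissue to verify the antibodies. Allow for the additional time and tissue, and use cold, washed villi at all six time points.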